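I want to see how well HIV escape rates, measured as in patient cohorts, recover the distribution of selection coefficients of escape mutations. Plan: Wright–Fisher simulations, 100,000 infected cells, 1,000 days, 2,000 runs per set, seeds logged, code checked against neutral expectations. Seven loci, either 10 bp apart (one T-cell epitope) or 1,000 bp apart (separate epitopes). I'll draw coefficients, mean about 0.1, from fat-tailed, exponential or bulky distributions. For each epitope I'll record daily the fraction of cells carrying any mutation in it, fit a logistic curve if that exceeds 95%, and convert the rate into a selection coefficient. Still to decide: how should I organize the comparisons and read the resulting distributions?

I first ask whether a fitted rate describes the same thing as an input coefficient. With separate epitopes, each curve follows one mutation. With one epitope, it pools seven. Assuming roughly 10⁻⁵ mutations per site per generation, 100,000 cells produce each mutant about once per generation, so all seven appear early and the fittest dominates the rise. The pooled rate therefore approximates the best of seven, or more if benefits combine in double mutants. For an exponential distribution with mean 0.1, that maximum averages about 0.26, and its distribution is humped. This is a large distortion, and it won't cancel across distributions because the maximum depends on the tail.

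Can I treat separate epitopes as the unbiased reference? At 1,000 bp, realistic effective recombination is roughly 0.01 per generation, well below typical selection here. Sweeps will interfere, slowing some mutations while weak ones hitchhike at their partners' rates.

The 95% requirement adds another filter. Unaided mutations below roughly 0.01 to 0.03, depending on generation time, won't finish in 1,000 days. That covers roughly 10 to 25% of exponential draws, whereas a pooled epitope will almost always pass.

I would organize the results as three input distributions by two spacings, comparing in each the drawn coefficients, the true coefficients of successful mutations and the inferred values. Since spacing and pooling currently change together, I would also score both spacings per locus and pooled, add single-locus runs, and specify whether a second mutation within an epitope gives any further benefit. I expect the inferred distributions to lack weak mutations and peak at intermediate or high values, most strongly for the single epitope, so even exponential inputs can look bulky. I would read them as the rates of winning lineages, which do not directly recover the underlying distribution.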